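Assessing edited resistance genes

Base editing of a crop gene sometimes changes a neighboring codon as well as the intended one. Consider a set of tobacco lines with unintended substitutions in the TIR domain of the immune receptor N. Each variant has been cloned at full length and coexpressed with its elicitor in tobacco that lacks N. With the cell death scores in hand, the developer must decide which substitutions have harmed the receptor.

A dead patch shows that a receptor can signal when abundant and supplied with its trigger. Some defective receptors pass this test. An isolated TIR domain, which must signal unaided, can reveal the fault, although the reason for the difference is unsettled.

Begin by identifying a tagged wild-type TIR fragment that consistently causes death. Build every substitution into it, and agroinfiltrate each construct without elicitor. Compare the patches after about three days with wild-type fragment and GFP on the same leaf. Run the complete receptors with elicitor in parallel, and immunoblot both forms while the tissue is still intact.

A normally accumulating variant is impaired if either form reproducibly causes less death. Failure of both is most convincing, but an active complete receptor does not cancel the failure of its fragment.

This approach requires an autoactive fragment that spans the substituted position. Experience with it is narrow, and it may flag changes of no consequence to the crop. A known neutral variant and genetic tests of the edited lines help to check this.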